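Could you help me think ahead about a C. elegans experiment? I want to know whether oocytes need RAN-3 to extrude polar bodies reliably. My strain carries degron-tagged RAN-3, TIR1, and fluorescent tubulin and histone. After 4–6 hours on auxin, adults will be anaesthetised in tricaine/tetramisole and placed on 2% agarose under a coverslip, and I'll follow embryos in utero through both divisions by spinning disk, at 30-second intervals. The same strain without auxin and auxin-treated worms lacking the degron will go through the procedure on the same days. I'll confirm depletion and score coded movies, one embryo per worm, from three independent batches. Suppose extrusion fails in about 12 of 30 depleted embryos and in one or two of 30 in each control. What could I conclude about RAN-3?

Let's put 40% failure beside roughly 3–7% and ask what else could open that gap. Anaesthetic, coverslip pressure and illumination can disturb meiosis, but they would need to cause about ten extra failures in the depleted group alone. Both controls get the same handling on the same days, so we can see that it contributes little. The untreated strain also covers the tags, TIR1 and genetic background, while the worms lacking the degron cover auxin itself. Depletion might sensitise embryos to imaging, but with such healthy controls we have little reason to make that the main explanation.

Next we ask when RAN-3 acts. It is the exchange factor that generates RanGTP, and 4–6 hours of depletion spans late oocyte development as well as the divisions. Altered nuclear transport or spindle assembly could therefore lie upstream of the failure. That limits the mechanism we can claim, but the requirement still holds.

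With depletion confirmed, we can conclude that oocytes need RAN-3 for reliable polar body extrusion, with failure rising from about 5% to 40%. We shouldn't infer that it acts directly at the contractile ring, or that the successful embryos needed none, since some protein may remain. The movies can show whether spindle or segregation defects come first.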